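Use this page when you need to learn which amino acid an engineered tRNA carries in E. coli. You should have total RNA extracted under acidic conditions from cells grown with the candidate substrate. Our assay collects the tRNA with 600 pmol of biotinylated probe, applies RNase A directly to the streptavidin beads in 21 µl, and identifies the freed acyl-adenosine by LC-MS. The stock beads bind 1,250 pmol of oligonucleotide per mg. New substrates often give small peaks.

Peak size depends on release from the pellet as well as on capture.

1. Use 1.25 × probe ÷ capacity, here 0.6 mg of beads. Doubling this captures little more and can lose over half the signal.
2. Strengthen weak peaks with more input RNA, which supplies target without enlarging the pellet.
3. Try 0.3, 0.6 and 1.2 mg in triplicate on one preparation, because this guidance has had limited testing.
4. Keep the smallest mass giving near-maximal signal for all samples, so that changes in recovery cannot mimic changes in charging.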